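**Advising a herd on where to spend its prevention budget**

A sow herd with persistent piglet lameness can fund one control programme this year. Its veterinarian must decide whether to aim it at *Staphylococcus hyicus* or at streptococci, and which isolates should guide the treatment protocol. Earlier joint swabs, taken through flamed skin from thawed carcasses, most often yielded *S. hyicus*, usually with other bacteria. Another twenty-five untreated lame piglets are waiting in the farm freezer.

1. **Do not choose a target from the earlier tally.** *S. hyicus* can cause arthritis, but it also lives on skin. Brief flaming can leave it in hair and folds, and freezing and thawing may increase carry-over. The budget could end up aimed at a contaminant.
2. Thaw the remaining piglets under refrigeration and sample before opening the chest or abdomen, to limit overgrowth and transfer from organs.
3. **Take a normal-looking opposite joint first**, where there is one, followed by the two worst. Even with good preparation, perhaps one culture in three will be mixed, so the decision needs a background for comparison.
4. **Clean every site and disinfect it with 70% alcohol before flaming.** Heat alone may leave about twice as many mixed cultures, in which the real pathogen can be lost.
5. Wait for evaporation and move the alcohol and wipes away to prevent fire. Apply a Bunsen flame for 2–4 seconds.
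6. Enter with a fresh sterile blade and swab the synovium, keeping clear of the skin margins and their flora. Ship in Amies medium the same day so that delicate organisms survive.
7. Expose the whole joint and describe it, so each isolate can be linked to lesions.
8. Calculate mixed cultures divided by joints sampled, separately for affected joints, controls and each joint type. Fetlocks and toes tend to be worst. The benefit of alcohol is not firmly established, so if the fraction stays high, consider aspirates from sedated or just-euthanized piglets.
9. **Base the programme on organisms clearly more frequent in diseased joints than in controls.** Similar frequencies give little support, although they do not clear an organism, because normal-looking joints can be infected. Request histology where this could change the decision.
10. Test susceptibility on moderate or profuse pure growths of known pathogens from joints with lesions. Otherwise, the treatment protocol may reflect the resistance of skin flora.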